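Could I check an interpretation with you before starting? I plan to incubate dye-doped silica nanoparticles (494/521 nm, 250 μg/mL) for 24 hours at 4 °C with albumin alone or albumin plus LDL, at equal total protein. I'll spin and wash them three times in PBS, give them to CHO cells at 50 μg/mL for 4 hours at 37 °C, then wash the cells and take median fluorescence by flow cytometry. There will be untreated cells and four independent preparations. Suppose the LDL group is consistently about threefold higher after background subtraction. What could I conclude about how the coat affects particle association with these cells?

Let's write the signal as particles per cell times brightness per particle, and ask what else differs between our two groups. Subtracting untreated cells removes autofluorescence, but brightness only cancels if both coats leave it similar.

Could LDL make each particle brighter? We would need a threefold difference to explain the result. The dye is embedded in silica while the proteins sit outside, both groups carry albumin, and a thin protein or lipid layer absorbs almost nothing at these wavelengths. A modest shift is possible, but threefold is implausible. If the dye is fluorescein, acidic endosomes could dim it, but that would tend to understate any extra internalisation in the LDL group.

Next, does 50 μg/mL mean the same dose after three spins? LDL is buoyant, but a thin coat on dense silica should still pellet well. We would need to lose about two thirds of the albumin-only particles relative to the others, in every preparation, which is unlikely. Reading the fluorescence of the two final suspensions would cheaply check recovery and brightness together.

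So we can conclude that including LDL in the coat increases particle association with CHO cells, by roughly threefold under these conditions. Association here covers both surface-bound and internalised particles. LDL receptor binding is a plausible explanation, but the comparison doesn't establish the route, which would take a competition or receptor-deficient cell experiment.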